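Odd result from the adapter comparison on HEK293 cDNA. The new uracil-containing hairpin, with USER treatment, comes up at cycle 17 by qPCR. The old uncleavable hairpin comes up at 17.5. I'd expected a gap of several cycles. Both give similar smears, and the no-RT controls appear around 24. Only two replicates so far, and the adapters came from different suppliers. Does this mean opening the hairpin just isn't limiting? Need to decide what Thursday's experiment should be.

Not yet. Half a cycle with two replicates is within noise, and supplier differences could hide a real gain. USER might also be failing to cut. Are you adding it straight to the ligation? Thermolabile USER II can leave most ligated hairpins closed in heat-inactivated T4 DNA ligase/PEG mix.

On Thursday, split one ligation per adapter into USER and mock treatments, each with and without prior column cleanup into fresh buffer, with three independent ligations each. The old hairpin controls for nonspecific USER effects. Check cleavage of a ligated test oligo on a denaturing gel, since free adapter can cut well regardless. Keep the no-RT controls, though at roughly 1% of your signal they aren't a worry.

If USER cuts but gains nothing, opening isn't limiting in your PCR, so use either. If it gains only after cleanup, purify first from now on. If it gains several cycles with your current method, the new adapter probably ligates worse, so check its 5′ phosphate and purity. If even purified product doesn't cut, check that the uracil is in the stem and replace the enzyme. Avoid a uracil-intolerant polymerase, which would penalise the mock.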